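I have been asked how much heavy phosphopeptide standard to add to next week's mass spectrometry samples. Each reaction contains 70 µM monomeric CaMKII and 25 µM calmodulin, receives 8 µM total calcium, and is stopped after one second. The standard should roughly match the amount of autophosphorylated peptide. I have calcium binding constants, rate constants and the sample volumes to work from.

The amount rests on my predicted yield. If I took fully loaded calmodulin (CaM4) from an equilibrium equation, I could add around a hundred times too much standard. Scarce calcium gets scattered across calmodulin molecules, and the fast N-lobe and slow C-lobe are probably seldom full together. Allowing only CaM4 to bind kinase errs the other way, but just severalfold.

So I need mass-action equations for nine calmodulin states, with zero, one or two ions per lobe, each free or kinase-bound. I will conserve total calcium and make the affinities around each binding cycle consistent. Calmodulin-bound subunits will pair and phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one full lobe. Phosphorylated kinase at one second, multiplied by sample volume, gives my amount.

All CaM4 species together must stay at or below 2 µM, a quarter of the calcium. The hundredfold figure rests on modeling alone, so I will vary the uncertain constants, especially pairing affinity, and bracket the resulting range in a pilot sample.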